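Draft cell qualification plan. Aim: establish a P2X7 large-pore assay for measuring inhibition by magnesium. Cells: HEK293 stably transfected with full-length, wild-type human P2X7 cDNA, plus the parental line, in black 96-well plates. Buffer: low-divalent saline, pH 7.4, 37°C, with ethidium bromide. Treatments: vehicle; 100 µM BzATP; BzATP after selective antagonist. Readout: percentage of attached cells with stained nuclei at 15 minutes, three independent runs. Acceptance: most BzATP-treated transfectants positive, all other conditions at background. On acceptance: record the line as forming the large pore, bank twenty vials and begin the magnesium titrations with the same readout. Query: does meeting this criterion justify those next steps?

What has to happen for a nucleus to count? Ethidium must cross the membrane, and the cell must stay attached. Could the dye enter without P2X7? Low-divalent saline can stress cells, but that leak would show in the vehicle wells. An endogenous response to BzATP would show in the parental line. The antagonist then ties uptake to the receptor.

Could I be counting lysis caused by the receptor? Prolonged activation can kill cells. But full-length human P2X7 in HEK293 normally admits ethidium within minutes, ahead of substantial lysis. At 15 minutes, I expect pore uptake to dominate.

Which cells drop out of the count? Activated cells bleb and round up, and some may detach. Those are mainly responders, so losing them lowers the positive fraction. That could fail a good line, but it is unlikely to pass a bad one.

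Does the readout carry over to magnesium? A cell scores the same whether it is just above threshold or very bright. Modest slowing of uptake may therefore go unseen. Still, magnesium inhibits P2X7 strongly at millimolar concentrations, so I expect the positive fraction to fall across a titration. The midpoint will be specific to this time and threshold.

Where does the agonist go as magnesium rises? Some becomes complexed, leaving less free BzATP. That is a familiar part of magnesium inhibition. It matters for assigning a mechanism, but the stated aim is to measure inhibition.

So yes, I am fairly confident that meeting the criterion justifies the next steps. Record the line as forming the large pore, bank the twenty vials and begin the titrations as planned.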